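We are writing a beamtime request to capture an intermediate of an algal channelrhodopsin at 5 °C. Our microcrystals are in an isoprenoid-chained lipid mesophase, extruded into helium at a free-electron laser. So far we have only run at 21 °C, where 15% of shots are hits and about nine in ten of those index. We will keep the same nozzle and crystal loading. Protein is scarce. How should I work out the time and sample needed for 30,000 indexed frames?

Most people would carry over the warm hit rate because the nozzle is unchanged, then subtract something for uneven cold flow. That can err in the wrong direction. Warm cubic phase breaks off regularly under the pulses, while cold, stiffer material can emerge wider and accumulate in lumps. The beam then crosses more crystals, and hits can roughly double.

1. Confirm that your lipid and precipitant stay cubic at 5 °C. Some isoprenoid lipids do, whereas monoolein can crystallize below about 17 °C. This plan fails if the matrix crystallizes.

2. Film the interaction point at both temperatures with the X-rays on. This matters most, because offline extrusion understates the widening. Average dozens of diameters at each temperature, and divide cold by warm to get r.

3. Convert the warm hit fraction H to crystals per shot, λ = −ln(1 − H), which is 0.16 for you. Predict cold hits as 1 − exp(−rλ). If r were 2, that would be 28%. The estimate can run low, so update it with a short pilot.

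4. Calculate the single-crystal share of hits, −(1 − H)ln(1 − H)/H. At 28% hits it is about 85%. Indexing far below that suggests false hits or damage.

5. Divide 30,000 by the indexed frames per collected frame. In this illustration you would need about 130,000 shots cold, against 220,000 warm. Divide by the pulse rate for time, and multiply time by flow rate for volume. Try multi-lattice indexing before any dilution, since single-crystal yield rises until about 63% hits.

6. Inspect unindexed hits for overlaps, and compare merges with equal pattern counts. Sharp wide-angle rings mean ice or crystalline lipid. A diffuse 4.6 Å band shows fluid chains, without proving a cubic phase.

The evidence for this gain is narrow, so keep the warm budget in reserve until your pilot confirms it.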